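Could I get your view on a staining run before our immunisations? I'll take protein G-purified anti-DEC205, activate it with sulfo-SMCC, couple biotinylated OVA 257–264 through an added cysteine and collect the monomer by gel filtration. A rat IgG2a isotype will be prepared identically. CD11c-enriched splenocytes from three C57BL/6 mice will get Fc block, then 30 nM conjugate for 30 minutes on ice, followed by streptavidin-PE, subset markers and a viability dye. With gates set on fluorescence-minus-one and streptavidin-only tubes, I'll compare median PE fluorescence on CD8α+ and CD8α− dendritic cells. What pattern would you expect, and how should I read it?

Streptavidin will report your peptide however it reaches the cell, so before predicting from DEC205 expression I would ask whether the peptide has its own way of attaching. On paper, a tethered epitope might seem unlikely to bind in half an hour on ice. Only experiment has suggested otherwise, and the data are few: this minimal ovalbumin peptide tends to attach its carrier antibody to both dendritic cell subsets. Surface MHC class I is a plausible partner, but that is unproven.

Expect the strongest signal on CD8α+ cells, where antibody and peptide both contribute, some staining of CD8α− cells, and a weak isotype-conjugate shift on both. The sizes are poorly established, and I would not put the extra signal down to Fc receptors or low DEC205 without testing it.

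Add tubes given 15 µM free, unbiotinylated peptide 15 minutes before each conjugate. Loss of most isotype staining, with only a partial fall in targeted staining, would indicate cargo binding. In that case, rebuild with a longer antigen before attributing immunisation results to DEC205 targeting.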